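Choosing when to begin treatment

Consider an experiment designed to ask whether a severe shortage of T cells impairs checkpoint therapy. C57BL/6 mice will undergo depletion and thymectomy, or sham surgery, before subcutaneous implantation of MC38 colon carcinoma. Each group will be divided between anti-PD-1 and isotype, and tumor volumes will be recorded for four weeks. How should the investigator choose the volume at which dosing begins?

Find the largest size that responds in intact mice, and compare hosts there. Pilot several sizes against isotype, including 100–200 mm³, where results vary among laboratories. Simply starting at first palpation can conceal a deficit, because even severely lymphopenic mice can benefit then. Equal responses call for a harder challenge.

If advanced tumors resist even in controls, give 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, two days before starting blockade. Confirm that shams benefit, and restrict conclusions to blockade after chemoradiotherapy. Whenever antibody alone reproducibly separates the hosts, retain that simpler design.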